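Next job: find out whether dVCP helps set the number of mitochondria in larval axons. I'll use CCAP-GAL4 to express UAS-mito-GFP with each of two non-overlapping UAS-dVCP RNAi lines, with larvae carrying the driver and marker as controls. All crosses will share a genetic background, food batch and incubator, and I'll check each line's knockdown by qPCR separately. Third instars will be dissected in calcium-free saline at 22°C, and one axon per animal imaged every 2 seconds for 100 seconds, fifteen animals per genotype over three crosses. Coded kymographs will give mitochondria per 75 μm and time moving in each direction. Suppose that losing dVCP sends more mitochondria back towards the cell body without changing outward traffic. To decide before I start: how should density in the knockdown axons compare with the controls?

I can treat the axon as a compartment whose mitochondrial content depends on delivery and removal. If outward traffic stays the same while more mitochondria return to the soma, the axon loses mitochondria until the smaller pool brings removal back into balance with supply. The knockdown has days to act before the third instar, so even a modest imbalance has time to show.

Could the extra returning mitochondria instead crowd the segment I image? They might briefly if they were being released from the terminals, but that store is finite and its supply hasn't increased. Much of the axonal population is also stationary, so recruiting those mitochondria into retrograde movement drains the pool I count. Increased fission could raise the number of puncta despite a loss of mass, but it would have to be large enough to offset the export, and nothing given points to that. I can check lengths in the same images.

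I also notice that the knockdown larvae carry two UAS transgenes while the controls carry one. Sharing GAL4 could dim mito-GFP and mimic a lower density. However, I'm counting discrete, normally bright objects, so the signal would have to fall far enough for whole mitochondria to disappear. One extra UAS construct is unlikely to do that, and it wouldn't readily produce a selective increase in retrograde movement. Comparing punctum brightness with background will show whether I'm anywhere near that limit. Agreement between two non-overlapping hairpins would also make an off-target explanation unlikely.

I expect fewer mitochondria per 75 μm in the knockdown axons than in the controls, with both RNAi lines, and probably a larger drop in the line with stronger knockdown. The direction follows from increased removal with unchanged delivery, although I can't calculate the size from time spent moving alone. I would run the experiment as planned.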